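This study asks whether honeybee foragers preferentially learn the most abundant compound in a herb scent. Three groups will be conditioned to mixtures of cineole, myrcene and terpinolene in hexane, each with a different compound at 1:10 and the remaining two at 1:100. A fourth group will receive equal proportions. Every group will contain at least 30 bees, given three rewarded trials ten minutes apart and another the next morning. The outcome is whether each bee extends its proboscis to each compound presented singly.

Test all three compounds at 1:1000 as well as at 1:100 and 1:10, and treat 1:1000 as the level most likely to answer the question. At either training concentration, a faint memory may produce the same extension as a firm one. Equalising the test concentrations leaves that ceiling in place unless they are also low.

Beforehand, verify with naive bees that each compound is learnable and distinguishable at 1:1000. Pilot the series too, since its generality across odorants is uncertain, and extend it downward if nothing separates.

Deliver unrewarded tests in ascending concentration, with compounds randomised at each level. Intersperse blend trials rewarded for no more than a second, and document bees removed for ceasing to respond to the blend.

Within each group, follow Cochran's Q with McNemar tests against the blend, using 0.0056 for nine comparisons. Tabulate proportions, as nonsignificance does not demonstrate equal learning. If abundance drives learning, the advantage at 1:1000 should move with the major compound and vanish with equal proportions. Comparisons between dilutions will remain confounded with the extra rewarded trials.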